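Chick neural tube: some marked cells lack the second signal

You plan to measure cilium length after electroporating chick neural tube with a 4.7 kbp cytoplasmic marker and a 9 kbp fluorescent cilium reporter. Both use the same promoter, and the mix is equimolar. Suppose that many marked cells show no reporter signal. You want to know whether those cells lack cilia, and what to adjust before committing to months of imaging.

**Possible cause.** The plasmids differ in size. With CAG plasmids in embryonic mouse cortex, the smaller of a pair labels additional, deeper neurons that the larger does not, even at equal molarity. Matching sizes largely prevents that segregation. Whether chick neural tube behaves this way is unsettled, so a marked cell without reporter signal cannot yet be counted as lacking a cilium.

**Check.** A short comparison is worthwhile before such a long imaging series.

1. Make a 9 kbp version of the marker by inserting noncoding DNA outside its expression cassette.
2. Electroporate the original pair and the matched pair, each equimolar. In a brain these would go into opposite hemispheres. Because the neural tube has one lumen, use stage-matched embryos.
3. Hold total DNA concentration, electrode spacing and voltage constant, since concentration and field strength also affect separation.
4. For each pair, divide the number of cells expressing both reporters by the number expressing either.

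**Action.** If size is contributing, the original pair will give the lower fraction. On that result, use the 9 kbp marker for the whole cilium series.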